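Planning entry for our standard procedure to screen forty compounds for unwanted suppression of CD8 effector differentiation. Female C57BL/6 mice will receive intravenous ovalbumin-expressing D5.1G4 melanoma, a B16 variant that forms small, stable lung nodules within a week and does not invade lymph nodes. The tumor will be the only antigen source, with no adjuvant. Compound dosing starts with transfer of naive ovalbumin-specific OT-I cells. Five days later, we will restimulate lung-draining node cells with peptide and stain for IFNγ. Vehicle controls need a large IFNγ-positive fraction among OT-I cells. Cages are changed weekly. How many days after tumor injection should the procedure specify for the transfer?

The tempting time is about a week, when nodules exist and antigen supply looks assured. But our readout needs OT-I cells that differentiate, and antigen alone can drive several divisions with little IFNγ. If the vehicle group does that, we have nothing for forty compounds to suppress. So we should ask what, besides a compound, could leave these cells IFNγ-negative.

One candidate is direct presentation by melanoma cells inside the node, with poor costimulation. This variant does not invade nodes, so we can set that aside. Another is the suppression that accompanies a large, growing burden, which small, stable nodules make less likely. Neither fact, however, rules out cross-presentation by resting or tumor-conditioned dendritic cells. A settled nodule can shed ovalbumin with very little inflammation, and we have no adjuvant to compensate. Slow growth is therefore no assurance that late priming will produce effectors.

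The opposite worry is that an early transfer finds too little antigen. Most intravenously injected tumor cells die in the lung within the first day or two, however, releasing antigen together with damage signals. That material can reach the draining node without any nodule having formed, and OT-I cells are very sensitive. Transfer on day one would put their priming inside this burst, probably the most stimulatory period the model offers. Harvest would fall on day six, allowing enough time for division and IFNγ competence. Some effectors will have left the node by then, but that applies to any transfer date, and weekly cage changes have no bearing on the choice.

We should specify transfer one day after tumor injection, with dosing starting then and harvest on day six. I am fairly confident that early transfer gives the best chance of a large IFNγ-positive control fraction, though less sure of the exact best day. Waiting for established nodules risks proliferation without effector differentiation, even with this stable variant, though results on this differ between laboratories.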